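Screening tumour-reactive T cells against normal cells is supposed to catch those that would also recognise healthy tissue. If the readout is the cytokine TNFα, some slip through, although a marker of granule release shows that they respond. Probably normal cells provide enough stimulation for release but too little for cytokine production.

The point applies to many assays that we support. When a signal needs more than the event of interest, some real events go unrecorded, and success with one kind of cell need not carry over to another.

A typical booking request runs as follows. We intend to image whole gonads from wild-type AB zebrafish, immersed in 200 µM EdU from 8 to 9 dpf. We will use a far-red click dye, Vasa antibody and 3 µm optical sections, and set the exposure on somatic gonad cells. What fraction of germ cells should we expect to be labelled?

Be prepared for none. Division here is like recognition by the T cell, while EdU incorporation is the further step, like making cytokine. The soma resembles the tumour target that gives a reassuringly strong response. About two thirds of it can label while multiplying germ cells remain dark, inviting a false report of quiescence. That is a peculiarity of this system, tentatively blamed on poor incorporation, and somatic signal cannot rule it out.

Because results differ among laboratories, check yours by counting germ cells at two-day intervals from 8 to 14 dpf. An expanding population with no label means that the assay has failed. We also recommend bringing siblings stained for Vasa and phospho-histone H3, which bypasses uptake. Use an HRP secondary with fluorescent tyramide, and score signal that fills the nucleus. As a relative index, expect roughly one germ cell in six at 8 dpf and over half at 10 dpf.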